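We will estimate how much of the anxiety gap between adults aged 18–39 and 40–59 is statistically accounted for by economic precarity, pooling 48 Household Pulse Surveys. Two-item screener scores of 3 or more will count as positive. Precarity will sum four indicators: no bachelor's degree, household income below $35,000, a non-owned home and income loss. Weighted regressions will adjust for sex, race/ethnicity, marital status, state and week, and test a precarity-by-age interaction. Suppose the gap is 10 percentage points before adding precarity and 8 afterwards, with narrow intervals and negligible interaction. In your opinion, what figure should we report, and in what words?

The relevant quantity is the proportional reduction in the age gap, which is (10 − 8)/10, or 20%. Both estimates should come from the same respondents, weights and other covariates. Because they are in percentage points, they can be compared directly, without the rescaling that complicates comparisons of odds ratios. The negligible interaction means that precarity has about the same association with anxiety in both age groups, so a single figure is a fair summary.

These cross-sectional data cannot establish whether precarity causes anxiety, but your aim is statistical accounting, which does not require that. The wording need only name the measures used and stay descriptive. Give an interval for the proportion, calculated from the two models jointly.

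I would report: "Economic precarity, measured by a four-item index, statistically accounted for about 20% of the adjusted gap in positive anxiety screens between adults aged 18–39 and 40–59, reducing it from 10 to 8 percentage points."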